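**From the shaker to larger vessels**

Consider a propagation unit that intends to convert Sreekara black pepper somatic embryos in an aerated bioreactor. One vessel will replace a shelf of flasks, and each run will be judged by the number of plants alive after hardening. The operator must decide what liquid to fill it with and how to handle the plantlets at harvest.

Carrying over the conventional 3% sucrose recipe is a poor choice. In liquid culture it gives black pepper weak taproots, and roughly half the plantlets die during hardening despite a rooting passage. Conversion in 3% glucose produces thick, branching taproots with few deaths, and bioreactor plantlets also survive well after it. Because embryos barely multiply in that medium, the inoculum is grown on 1% sucrose. The operator should fill the vessel with hormone-free Schenk and Hildebrandt medium containing 3% glucose, pot the rooted harvest directly, and cover it with moistened clear bags for 15 days.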